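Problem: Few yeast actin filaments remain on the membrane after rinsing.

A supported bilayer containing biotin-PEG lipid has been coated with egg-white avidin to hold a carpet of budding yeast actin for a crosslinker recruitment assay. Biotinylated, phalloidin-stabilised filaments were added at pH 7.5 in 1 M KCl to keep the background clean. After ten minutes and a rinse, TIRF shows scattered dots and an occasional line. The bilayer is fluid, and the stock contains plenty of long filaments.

Lower the loading salt to 50 mM KCl before spending more actin or adding more biotin. Avidin is positively charged at this pH and draws negatively charged actin towards its binding pockets. High salt screens that attraction, so it can prevent biotin capture along with unwanted sticking. Biotin's affinity helps only after the filament arrives.

Rebuild the layer as follows.

1. Match the salt to the linker. Use 50 mM KCl for avidin. Native streptavidin is acidic and repels actin, so it needs 0.5–1 M. Neutravidin works at either 50 mM or 1 M and is the best choice if high salt is essential.
2. Prepare a bilayer with about 0.1 mol% biotin-PEG lipid, saturate it with linker and rinse. Use stabilised filaments with one monomer in six biotinylated.
3. Add filaments through a cut tip to give roughly 10–100 nM actin in the chamber. Concentrated additions tend to leave tangles.
4. Wait about ten minutes and repeat until density levels off, usually after two to five additions.
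5. Rinse with five to ten chamber volumes at the loading salt concentration.
6. Inspect in TIRF and widefield. Stationary lines are fully attached, while dots may be filaments waving from one anchor. Hovering over a sparse surface calls for a salt adjustment, whereas hovering over a dense one indicates saturation.
7. Test specificity in a parallel chamber with biotin-blocked linker or unbiotinylated filaments. Charge alone may hold actin on avidin, so switch to neutravidin if this control retains many filaments.
8. Confirm that the layer stays attached in the recruitment assay buffer.

These pairings rest on mostly qualitative evidence that does not establish biotin specificity. For intermediate salt, another pH or charged lipids, compare coverage with blocked controls at a few salt concentrations.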